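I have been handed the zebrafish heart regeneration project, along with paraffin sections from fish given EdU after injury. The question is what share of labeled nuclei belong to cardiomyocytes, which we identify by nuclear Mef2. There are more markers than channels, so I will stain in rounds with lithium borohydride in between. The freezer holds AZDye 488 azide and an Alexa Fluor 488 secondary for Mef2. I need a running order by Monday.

The usual order would be to click, image, bleach and reuse green, but clicked AZDye 488 can stay bright through repeated borohydride treatments, unlike the similar dye on an antibody. Labeled fibroblasts would then look Mef2-positive, and I would count them as new muscle.

Once I click, green has to belong to EdU for good, so Mef2 goes first. I will image it, bleach with 1 mg/mL lithium borohydride for 15 minutes, and confirm that the nuclei have gone dark. Then I will click for 30 minutes in PBS with 0.2 µM picolyl azide dye, 0.8 mM copper sulfate and 1 mg/mL ascorbic acid, after checking that our stock is the picolyl form. Earlier bleaching does not noticeably hurt this reaction. Any remaining markers get other colors.

The evidence for persistence is qualitative and comes from mouse paraffin tissue, so I should check it in fish. I will click a spare section and photograph it before and after bleaching at identical settings. Whatever remains would have been scored as Mef2.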